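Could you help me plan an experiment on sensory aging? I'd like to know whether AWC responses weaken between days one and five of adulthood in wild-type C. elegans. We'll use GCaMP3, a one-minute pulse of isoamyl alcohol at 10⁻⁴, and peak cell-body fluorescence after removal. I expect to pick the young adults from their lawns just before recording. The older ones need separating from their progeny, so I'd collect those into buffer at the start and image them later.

The usual approach is to collect each group however is convenient and compare peaks, but here that confounds age with time off food. Wild-type adults imaged directly from a lawn show no evident rise after this pulse, possibly because being fed lowers AWC responsiveness. Adults first kept without food respond. Your young animals could therefore look flat while the older ones benefit from their wait, hiding a decline or even reversing it.

Here is how I would proceed.

1. Separate the older adults from their progeny onto seeded plates ahead of time, so both ages stay on food until you start the clock.

2. Test the feeding effect on your rig, as the picture varies with the laboratory. In one session, image about ten young adults directly from food and ten after a fixed stay on an unseeded plate. Repeat with day-five animals, which might behave differently.

3. If deprivation improves responses, try several durations. I wouldn't trust a guessed number. Choose one that gives reliable peaks in young adults and leaves the older ones in good condition.

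4. Give both ages that same interval. This is the step that matters most. Transfer worms on a staggered schedule, avoid carrying bacteria across, and include loading and settling in the total.

5. Alternate ages through each session, with the same odor solution and illumination, and repeat on independent cohorts. Write down when each worm left food and when its pulse began.

6. Calculate peak ΔF/F using the same baseline and response windows throughout. Set a timing tolerance beforehand, and retain flat traces from animals that meet it, since these may be part of the aging effect. Describe them as having no detectable response, because GCaMP3 could miss a very small one.

Drop the early collection into buffer, and book your first session for the fed and starved comparison.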